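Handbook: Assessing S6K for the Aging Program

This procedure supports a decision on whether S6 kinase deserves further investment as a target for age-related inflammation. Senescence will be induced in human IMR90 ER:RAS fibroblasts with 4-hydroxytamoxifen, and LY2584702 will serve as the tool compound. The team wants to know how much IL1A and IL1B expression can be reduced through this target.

1. Make cytokine mRNA the deciding measurement. LY2584702 suppresses phospho-S6 in this model while taking just a little off IL1A and IL1B. Judging by the blot would oversell the compound, and judging by the compound alone would undersell the target.

2. Begin with a pilot containing vehicle, 2 μM LY2584702 replenished every two days, scrambled siRNA and combined S6K1/2 siRNA. The combined knockdown is the key comparator, because it lowers cytokines more than the drug or either single knockdown.

3. Add 25 nM Torin1 as another positive control. It outperforms LY2584702 on these transcripts, but as an mTOR inhibitor it cannot validate S6K specifically.

4. Match induction, feeding and harvest across arms, using independent replicates. Measure S6 Ser240/244 phosphorylation, IL1A and IL1B on the same day so that the stage of senescence is comparable.

5. Inspect phospho-S6 in the drug arm. If it persists, correct the dosing and repeat, since inhibition has not yet been tested.

6. Inspect cytokines in the positive controls. If they haven't fallen, troubleshoot those arms before rating the compound.

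7. Compare each treatment with its own control. If drug and knockdown both give clear reductions, size the main experiment from the drug's effect. If only knockdown does, budget for a small inhibitor effect.

8. Keep the interpretation narrow. Leftover activity toward other substrates, timing or lapses between doses might explain the gap, but none is proven. Other inhibitors, or dosing in animals, may or may not show it. Genetic S6K1 loss does lower cytokines in aged mouse liver.

9. Choose the follow-up, and do not drop S6K because this compound performs weakly. A PROTAC degrader has no demonstrated advantage here, so use combined knockdown when the assessment requires stronger suppression. Otherwise, continue with LY2584702 and power for the slight decrease estimated in your pilot.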